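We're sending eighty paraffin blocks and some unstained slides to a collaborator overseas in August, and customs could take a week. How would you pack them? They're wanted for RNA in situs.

Pack against heat and moisture, since August cargo can soften wax and damp degrades RNA. Bag the blocks individually, cushion them in rigid boxes, and use an insulated shipper with phase-change packs rated around 20°C. Refrigerated gel packs are a cheaper option, but won't last a week. Avoid dry ice, which can crack blocks.

The slides are more vulnerable, so send them freshly cut, thoroughly dried and unbaked, in mailers sealed in foil bags with desiccant. Ask your collaborator to store everything dry at 4°C, warm bags before opening, and run a positive control probe first, recutting if it's weak.

Ship on a Monday with a temperature logger, any permits, and paperwork stating the species and "fixed, non-infectious research tissue". Split irreplaceable blocks between two shipments.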